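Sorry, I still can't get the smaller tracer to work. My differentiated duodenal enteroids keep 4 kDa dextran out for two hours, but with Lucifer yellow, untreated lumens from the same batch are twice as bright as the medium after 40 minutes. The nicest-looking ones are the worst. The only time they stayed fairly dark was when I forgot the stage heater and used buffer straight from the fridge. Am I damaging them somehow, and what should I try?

You're probably not damaging them. Dextran exclusion argues against that, and a leak alone can't make the lumen twice as bright as the medium. Most likely, the cells are actively transporting Lucifer yellow into the lumen, probably through the apical pump BCRP. Your healthiest enteroids would pump and retain it best, and cold buffer would slow the transport.

Not every culture does this, so check yours by measuring retention. Preload with 100 µM dye for 30 to 40 minutes at 37°C, image for 90 minutes, then add EDTA in excess of the medium's calcium and magnesium for 30 minutes. A steady signal that then falls toward bath level indicates an intact barrier and gives you a workable assay. Pumping can mask small leaks, so also check retention after washout.

You can also repeat your fridge accident deliberately. Split one batch between 37°C and about 4°C, equilibrate for 15 minutes, then add dye for 40 minutes. At each temperature, include wells pretreated with 2 mM EGTA in calcium-free buffer. If cold untreated lumens stay dark while EGTA lumens fill, that supports transport. Handle the plate gently, because cold softens Matrigel.

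To block transport warm, try a 30 minute pretreatment with 1 µM Ko143 for BCRP, or failing that 1 mM probenecid or 25 to 50 µM MK-571, keeping it present with the dye. Include a vehicle control and check that dextran stays out. The block may be only partial.

For routine barrier measurements, I'd stay with your 4 kDa dextran, which already works. For subtler junction changes, TEER on Transwell monolayers is a good fallback.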